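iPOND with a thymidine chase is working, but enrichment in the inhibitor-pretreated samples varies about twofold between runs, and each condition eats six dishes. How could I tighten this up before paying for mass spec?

The likeliest cause is variable EdU incorporation after the inhibitor. Standardise seeding density and treatment timing, use single-use drug aliquots, and stagger dishes so pulses and fixation are exact. Save a few cells for EdU flow cytometry, and lengthen the treated pulse if labelling is consistently low.

If EdU is steady but enrichment varies, look at processing. Use fresh ascorbate and one click master mix, check that fragments are around 100 to 300 bp, and match lysate inputs. Normalise PCNA to captured histone H4. If that ratio holds over three runs, go ahead with four paired replicates and a no-click control.

SILAC lets you mix conditions before the click, removing most handling variation. To save dishes, test three per condition and ask your facility about TMT or DIA.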